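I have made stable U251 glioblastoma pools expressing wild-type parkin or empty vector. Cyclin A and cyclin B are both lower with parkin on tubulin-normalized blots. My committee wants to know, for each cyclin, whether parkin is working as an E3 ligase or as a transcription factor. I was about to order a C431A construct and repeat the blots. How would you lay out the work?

Order wild-type parkin with an N-terminal nuclear export signal (NES) instead. Changing Cys431 can also impair repression of cyclin mRNAs, so a restored band could persuade you that an entirely transcriptional effect was degradation. You cannot assume alanine is a safe substitution.

Build the NES pool and confirm by staining and fractionation that its nuclear share of parkin falls. The fusion may express poorly, so bring wild type (WT) down to match. Then measure both cyclins, as protein and mRNA, in these pools and empty vector (EV). The fusion should lose any transcript repression that WT shows.

For each cyclin's bands, compute R = (EV − NES)/(EV − WT). A value around zero favors repression, while one or more means cytoplasmic action is enough. Anything between could reflect mixed control or residual nuclear parkin. If mRNA falls only with WT but protein falls with both, suspect dual control.

Finish with ChIP and a binding-site deletion reporter for transcription, and co-immunoprecipitation and ubiquitination assays for degradation. These matter because the approach has little validation, tags can alter activity, and export would also abolish nuclear degradation.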